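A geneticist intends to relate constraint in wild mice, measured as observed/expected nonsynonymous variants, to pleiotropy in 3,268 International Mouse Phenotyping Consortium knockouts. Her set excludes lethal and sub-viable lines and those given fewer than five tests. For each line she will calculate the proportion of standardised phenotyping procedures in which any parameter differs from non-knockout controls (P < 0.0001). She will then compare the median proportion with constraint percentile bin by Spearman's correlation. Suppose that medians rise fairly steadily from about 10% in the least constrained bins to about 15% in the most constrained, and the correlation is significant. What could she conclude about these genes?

Let's write down what earns a knockout a point. A procedure counts once, whether one of its parameters changes or ten do, and we divide by the number of procedures performed. So the tightest correlations, such as those among red cell count, haemoglobin and haematocrit, are already collapsed into a single hit.

Could one effect still score in two procedures? It could, since altered activity, for example, might register in several behavioural tests. But if that duplication is similar across the bins, we inflate the scores without creating a slope. To manufacture this result, constrained genes would need the same number of distinct effects, each counted about one and a half times as often, with that excess building steadily across the ranking. A concentration of behavioural or body-size genes could contribute, but the procedures cover many different systems, and nothing given suggests a bias that large. We should treat overlap as a limit on counting independent traits, and an unlikely explanation for the whole trend.

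Next we ask about chance hits in procedures with many parameters. With roughly 20 parameters at P < 0.0001, the nominal false-positive rate is about 0.2% per procedure. Even several times that is small beside a five-point rise, and it would also have to track constraint.

So she can conclude that, among these viable, adequately tested knockouts, genes under stronger constraint in wild mice tend to affect a broader range of phenotyping procedures, meaning they are more pleiotropic by this reasonable measure. The difference is modest, about one extra affected procedure in twenty, and it cannot be driven by lethal or sub-viable lines because she removed them. We are describing a trend in bin medians, which neither predicts individual genes well nor shows that pleiotropy causes the constraint.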